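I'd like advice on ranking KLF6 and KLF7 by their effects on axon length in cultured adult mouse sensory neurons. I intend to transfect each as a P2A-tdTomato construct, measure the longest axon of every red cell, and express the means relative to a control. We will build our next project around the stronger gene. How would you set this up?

Rank the untagged genes, because your present design could end up ranking how well each tolerates its reporter. In rat cortical neurons, KLF6 upstream of T2A-mCherry gives less neurite growth than untagged KLF6 and can seem to do nothing. The cause isn't known. Whether the same happens with P2A-tdTomato or in mouse sensory neurons isn't established, so check in your own cultures.

Run five groups together: each gene untagged, each gene linked, and an inert gene such as EBFP. Hold the backbone and total DNA constant. Add a separate reporter plasmid to the untagged and control groups, starting at one part to four, and immunostain to confirm overexpression in marked neurons. Select the linked groups by tdTomato as planned.

Compare each linked construct directly with its own untagged form, since one relative can't vouch for the other. If neither form beats the control, check expression and the assay before judging the linkage.

Choose your gene from the untagged results, and carry its linked version forward only if that beats the control and matches the untagged form with adequate precision.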